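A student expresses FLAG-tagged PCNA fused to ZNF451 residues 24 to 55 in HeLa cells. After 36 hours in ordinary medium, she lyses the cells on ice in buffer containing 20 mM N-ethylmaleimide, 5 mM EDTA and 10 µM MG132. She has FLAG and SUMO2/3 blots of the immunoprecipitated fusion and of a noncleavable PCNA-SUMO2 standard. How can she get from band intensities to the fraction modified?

Ordinarily you divide SUMO2/3 signal by FLAG signal, which can understate modification after living cells receive MG132, probably because free SUMO2/3 runs low. Reports differ, so omit that treatment unless paired wells show a benefit. Here MG132 arrived only at lysis, when N-ethylmaleimide and EDTA stopped conjugation, so proceed normally.

SUMO2/3 intensity tracks attached SUMO and FLAG tracks protein, so their ratio R tracks SUMO per molecule. The standard carries one, so R(fusion)/R(standard) approximates the modified fraction, although chains inflate it. For an inactive control, mutate both SUMO-interacting motifs, since single mutants can retain activity.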